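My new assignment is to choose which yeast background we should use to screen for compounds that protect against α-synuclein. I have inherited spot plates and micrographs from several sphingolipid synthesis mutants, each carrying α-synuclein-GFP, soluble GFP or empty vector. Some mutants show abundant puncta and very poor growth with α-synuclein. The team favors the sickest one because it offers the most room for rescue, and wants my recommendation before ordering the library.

The screen will find compounds that relieve whatever makes the strain sick, so I need to know what that is. With sphingolipid synthesis impaired, even innocuous GFP can form puncta and hinder growth once it carries a plasma membrane anchor. Neither existing control would reveal this. Picking the sickest strain could buy us a collection of hits that merely ease general membrane protein handling.

Before recommending anything, I will make two GFP controls ending in the last nine residues of Ras2 and Ste18, since their delivery routes may differ. They need α-synuclein's vector and promoter, similar abundance, and harmless plasma membrane localization in wild type.

I will put them into every candidate, photograph cells after about six hours of induction, and measure growth around day three. For each construct, I will divide mutant growth by wild-type growth. I want a background where α-synuclein's ratio falls well below both anchored ratios while soluble GFP cells grow well. Shared puncta will not disqualify it, because toxicity can still differ.

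Spot plates are rough, so I will confirm the ranking with growth curves. If no mutant shows excess toxicity, I cannot recommend any as α-synuclein-specific.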